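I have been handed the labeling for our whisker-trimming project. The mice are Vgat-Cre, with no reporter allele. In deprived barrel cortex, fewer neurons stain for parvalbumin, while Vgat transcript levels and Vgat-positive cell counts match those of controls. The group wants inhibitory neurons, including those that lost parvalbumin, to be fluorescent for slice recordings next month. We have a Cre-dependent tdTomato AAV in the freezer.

I would worry about timing if trimming had silenced the gene driving Cre. Access would then depend on whatever Cre the affected cells still held, and I would stain for it at the injection age and move quickly with a fast vector. Here, however, Vgat drives Cre, and its expression is intact. Losing parvalbumin does not cut off the supply. I will inject our usual AAV into both groups, allow about three weeks for expression, include the routine Cre-negative control, and hand the mice over for recording.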